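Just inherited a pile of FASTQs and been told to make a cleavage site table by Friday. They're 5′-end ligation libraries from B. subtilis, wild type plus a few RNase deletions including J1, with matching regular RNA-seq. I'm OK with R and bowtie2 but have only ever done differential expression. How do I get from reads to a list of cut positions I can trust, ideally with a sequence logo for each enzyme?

Treat it as differential expression on single nucleotides, looking for 5′ ends that disappear when an enzyme is deleted. First get the adapter and UMI layout, and ask about pretreatment, since untreated libraries capture only monophosphates.

1. Extract any UMIs with UMI-tools and trim with cutadapt.
2. Align with bowtie2 in end-to-end mode, because soft clipping shifts ends. Drop multimappers and deduplicate only if you have UMIs.
3. Count read 1 starts per strand with bedtools genomecov, using -5, -dz and -strand (output is zero-based).
4. Keep positions with at least 10 reads in each replicate of any strain, and roughly tenfold above local background.
5. Run DESeq2, starting with a fourfold drop and FDR below 0.05. Require the drop to exceed that transcript's RNA-seq change. Without replicates, rank them as candidates.
6. Remove known transcription starts, then tabulate position, strand, gene, enzyme, fold change and FDR.
7. Plot 10 nt either side with ggseqlogo, reverse-complementing minus-strand sites.

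Handle J1 separately. It is a 5′ exonuclease, so ends that rise in its deletion mostly reveal other enzymes' cuts, while lost ends may be trimming stops. In that strain, the hydroxyl ends left by EndoA (MazF) and the glmS ribozyme can be trimmed to ligatable monophosphates, giving peaks 2 nt downstream of the cut, sometimes 4 or more. Check unexplained peaks for EndoA's UACAU motif, which is cut after the first U. List those cuts at the motif, flagged as inferred, and don't shift other sites.

Weak logos are plausible, especially for structure-reading RNase III, and ligation bias can mimic a motif.

Before running everything, check that the mature 16S end lands correctly in the unfiltered wild-type alignments.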